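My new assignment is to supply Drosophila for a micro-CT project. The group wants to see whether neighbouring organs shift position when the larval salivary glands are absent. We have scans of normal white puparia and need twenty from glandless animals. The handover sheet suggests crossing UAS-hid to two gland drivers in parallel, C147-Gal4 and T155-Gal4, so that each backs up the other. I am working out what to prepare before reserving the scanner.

A scan of a glandless puparium exists only if hid has destroyed the glands while sparing everything the larva needs to live. Neither suggested driver delivers that. Both leave no surviving larvae with hid, and AB1 and 34B are no better. Expression in vital tissues is the inferred cause, so larger crosses are unlikely to rescue the plan.

My main change will be to use GawB-derived hsp70-Gal4 with no heat shock at all. It is active in the glands throughout larval life, possibly because the vector contains a cryptic gland enhancer.

1. I will obtain the third-chromosome insertion and verify its construct, since I cannot assume that other heat-shock drivers behave alike.
2. I will cross it to UAS-nuclear-GFP and inspect all three instars at my rearing temperature for fluorescence confined to the glands.
3. I will then mate the driver to a stock carrying UAS-hid together with UAS-nuclear-GFP.
4. I will maintain 25°C from egg laying until pupariation. Even on the microscope stage or in transit, live animals must stay below 30°C, or Gal4 may come on throughout the body. That rules out heat shocks and Gal80ts shifts to 30°C or higher.
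5. I will mix fresh paste from roughly equal parts dry yeast and water and keep it moist, because the glands are thought to lubricate food. New controls will get the same diet.
6. I will confirm that hid animals survive with no detectable glands, while reporter-only controls show them clearly. Stray green nuclei would warn me of unwanted induction.
7. I will estimate the pupariating fraction of hatchlings in a pilot and start with at least twenty divided by its lower confidence limit.

The support for this approach is qualitative. Yield, developmental delay and the timing of gland loss are unsettled, so the booking must wait for my pilot. Survival also cannot exclude damage to dispensable tissues, which I will look for in the scans.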